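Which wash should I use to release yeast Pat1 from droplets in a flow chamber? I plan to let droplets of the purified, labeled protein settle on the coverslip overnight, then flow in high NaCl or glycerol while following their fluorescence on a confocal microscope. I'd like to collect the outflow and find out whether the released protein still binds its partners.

Include a series of arginine washes, and start them roughly an hour after the droplets form. Arginine disrupts Pat1 condensates, and it is more potent then than at 24 hours. Salt and glycerol tend to leave them standing, although that may not be true at all strengths.

Use separate chambers for buffer alone, NaCl, glycerol and each arginine concentration, with the same protein load, pH and flow. The buffer chamber shows what washing and bleaching do by themselves. Repeat with day-old droplets if you want to measure the penalty for waiting. Fading fluorescence isn't proof of recovery, so spin the outflow, run the supernatant on a gel, and test binding. Compare it with never-condensed Pat1 in the same wash to catch assay inhibition.

Why do older droplets need more arginine? The molecular reason is unknown. Their internal contacts might rearrange over time, but that is speculation.

Use salt or glycerol if it does release functional Pat1. Failing that, wash fresh droplets with the weakest arginine solution that gives soluble protein able to bind.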